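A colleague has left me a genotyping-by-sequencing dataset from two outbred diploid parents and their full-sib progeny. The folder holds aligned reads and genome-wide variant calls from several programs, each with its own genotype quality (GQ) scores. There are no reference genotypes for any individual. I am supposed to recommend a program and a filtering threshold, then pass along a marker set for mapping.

In an F1 family, a biallelic site should be heterozygous in none, about half, or all of the progeny. That gives me something to test against without a truth set.

The "none" group matters most. A program that overcalls heterozygotes fills it with spurious rare-allele SNPs, even at very high GQ, while looking fine at shared, segregating markers. So I must assess everything each program reports.

First I'll discard unrelated and poorly sequenced individuals, repeats, and sites fixed for the alternative allele. Sites must remain about 80% called after GQ filtering. Among the n individuals called, I'll take Ho = heterozygotes/n and MAF = minor allele copies/(2n). These will define the classes, because parental calls can be absent or mistaken.

Where Ho is under 0.2, I'll assume AA×AA and score all calls containing the minor allele as errors. Where it is 0.2–0.8 and MAF is at most 0.37, I'll assume AA×Aa and score minor homozygotes and inconsistent parents. With that Ho and greater MAF, I'll assume Aa×Aa and score homozygous parents. Where Ho exceeds 0.8, I'll assume AA×aa and score homozygous progeny and heterozygous parents.

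GQ scales aren't interchangeable, so I'll repeat this along a range of thresholds. Yield will be the number of calls in the two middle classes. I want separate plots of monomorphic errors and mappable errors against yield, plus AA×aa errors against that class's calls. I'll decide at matched yield, bearing in mind that a bias toward heterozygotes looks excellent on the third plot.

For mapping, I'll pass on sites with consistent parents and Ho near 0.4–0.6, or wider if the family is small. I should see Ho clusters at 0, 0.5 and 1 overall, mappable MAF peaks near 0.25 and 0.5, and linkage groups matching the chromosomes.

This won't catch false heterozygotes in progeny at mappable sites. Evidence for any general ranking of callers is also thin, so my recommendation will rest on these plots.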